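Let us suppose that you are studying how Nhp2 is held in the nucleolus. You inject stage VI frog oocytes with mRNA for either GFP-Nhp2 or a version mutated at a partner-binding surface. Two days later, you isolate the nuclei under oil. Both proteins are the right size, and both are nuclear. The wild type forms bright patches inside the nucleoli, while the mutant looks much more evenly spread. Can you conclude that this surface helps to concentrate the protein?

Look at the wild type first, because everything you can say about the mutant depends on it. Here it forms bright nucleolar patches, so newly made Nhp2 can join these nucleoli, and you have a signal that a mutation can take away.

Why do I check? An oocyte's nucleoli are finished structures by the time you inject, and some real residents, such as Dkc1 and Nop10, show no detectable accumulation when you supply tagged copies. The likely reason, although it is unproven, is that the old copies seldom give up their places. With Dkc1 you would turn to embryos. Our wild type plainly finds places to bind, so we stay with oocytes and make the ordinary comparison.

Begin by imaging both groups at identical settings, without saturating the detector. Your nuclei were isolated under oil, which means that they still hold their soluble protein and are suitable for measurement. Find the nucleoli in transmitted light or with a second marker, so that you do not overlook the faint ones.

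Next, measure the same nucleolar compartment in each group, along with some nearby nucleoplasm. Subtract background from both readings and divide the first by the second. If you get about one, there is no enrichment. Work out an average for each oocyte, compare oocytes with similar expression, and repeat with another female.

Then ask whether the mutant could get in if something held it there. Make a red version carrying an anti-GFP nanobody, and express it with GFP-fibrillarin. If the red signal follows the green, entry is still possible.

So the answer is yes, provided that the numbers bear out what you saw. An intact, nuclear mutant with a consistently lower ratio tells you that this surface contributes to concentrating Nhp2.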